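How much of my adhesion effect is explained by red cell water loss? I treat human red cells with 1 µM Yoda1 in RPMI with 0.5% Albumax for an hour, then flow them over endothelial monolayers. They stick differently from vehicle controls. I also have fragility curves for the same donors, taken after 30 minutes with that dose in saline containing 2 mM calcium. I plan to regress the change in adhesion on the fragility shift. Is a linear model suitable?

Before choosing a model, measure hydration in the cells you actually perfuse. Your saline curves cannot stand in for them. That dose dehydrates cells within half an hour in your saline, but needs roughly 6 hours to do so detectably in RPMI/Albumax. For the first 3 hours or so, expect treated and vehicle curves to coincide. Your regression could therefore credit the adhesion effect to water loss that has yet to happen.

Incubate cells in your medium at 37 °C and measure both adhesion and fragility at 1, 3, 6 and 24 hours, each against vehicle from the same donor. Keep the saline treatment as a positive control. Fit sigmoids, find the tonicity of half-maximal lysis (C50), and subtract vehicle from treated. Confirm negative shifts by measuring pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium.

If adhesion changes while hydration still matches vehicle, consider other consequences of PIEZO1 opening. Calcium and cell shape both change within minutes. The timing rests on limited evidence and small early losses remain possible, so your own one-hour measurement matters.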